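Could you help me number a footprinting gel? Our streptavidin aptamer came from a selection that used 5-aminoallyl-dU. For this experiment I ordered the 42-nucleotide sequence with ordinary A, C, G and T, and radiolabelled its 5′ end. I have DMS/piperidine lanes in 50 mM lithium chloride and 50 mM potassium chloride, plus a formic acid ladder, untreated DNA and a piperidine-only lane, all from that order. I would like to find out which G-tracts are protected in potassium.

A hasty assignment based on the aptamer's history would allot bands to positions that are silent in your sample, and so misnumber the guanines above them. Additional bands are a concern when the probed strand actually contains 5-aminoallyl-dU, which can be cleaved in both the formic acid and DMS reactions. Your ordered strand has thymine at those positions, so the usual rules apply.

1. Read the ladder as A+G and the DMS lanes as G, with gaps at C and T.
2. Start numbering from a recognisable purine cluster, because the smallest fragments may have been lost. Cleavage at residue n leaves a labelled fragment of n−1 nucleotides.
3. Inspect both control lanes for background breakage, and confirm that the resolved ladder bands match your purine count.
4. Subtract background and normalise each band to its total lane signal.
5. Calculate protection at each guanine as 1 − (potassium intensity / lithium intensity).

Tracts that are strongly protected in potassium are your candidates for the quadruplex core.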